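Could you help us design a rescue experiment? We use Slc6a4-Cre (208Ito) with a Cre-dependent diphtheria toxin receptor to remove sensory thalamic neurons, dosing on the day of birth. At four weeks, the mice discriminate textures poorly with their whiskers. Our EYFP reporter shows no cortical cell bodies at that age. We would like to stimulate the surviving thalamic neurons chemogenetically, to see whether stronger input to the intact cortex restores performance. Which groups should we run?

Hold the rescue cohort until you know that the cortex is intact. This driver can weakly label layer 6 at birth, with the signal disappearing within a week despite permanent recombination. Be prepared to have lost roughly half of those neurons, which stimulation cannot replace. That estimate has limited support, so check it in your colony.

First, examine newborn reporter brains, particularly layer 6, the raphe and the thalamus. Take faint labeling seriously.

Second, follow cell death and microglial accumulation daily after dosing. Cover days five and six in particular, because staining may look nearly normal by day seven.

Third, count all layers in fixed-width strips, using Tbr1 for layer 6. Compute 100 × ablated count / control count against injected Cre-negative littermates, with layers unlabeled at birth as specificity controls.

Fourth, test texture discrimination after separate thalamic and layer 6 lesions, made by electroporating the receptor at embryonic day 11.5 and dosing at birth.

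If only the thalamic lesion impairs performance, use that preparation for rescue, comparing lesioned and control mice with and without stimulation.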